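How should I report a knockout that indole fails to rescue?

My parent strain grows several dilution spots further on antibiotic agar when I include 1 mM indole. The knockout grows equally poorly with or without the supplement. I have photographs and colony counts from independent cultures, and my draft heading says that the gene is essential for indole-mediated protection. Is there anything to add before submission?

Best answer: So far you can write that protection was not detected at 1 mM. A mutation can move the protective concentration up or down, so your knockout might respond well to an amount you never plated. Adjusting the antibiotic alone leaves that possibility open. You need to vary both compounds.

1. Find an antibiotic dose for each strain that sharply reduces growth without indole, aiming for comparable inhibition.

2. Pour plates with and without that dose at 0, 0.1, 0.25, 0.5 and 1 mM indole, making ten per strain. This step matters most. If the knockout stays unprotected, include 0.05 mM and, if tolerated, 2 mM, and try neighbouring antibiotic doses.

3. Spot serial dilutions and enclose each indole concentration separately, because the vapour also protects. Read at a fixed time, such as 24 hours, since cells can consume small doses within hours. Stay with agar, as broth MICs can miss the effect.

4. Calculate P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N(a,i) is the viable count at antibiotic dose a and indole dose i. A value of 1 means tenfold better relative survival. Treat empty spots as detection limits, and flag doses where indole alone impairs growth.

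5. Compare the full curves. Reproducible protection anywhere rules out a strict requirement. A displaced peak suggests that the gene affects the effective dose, while a lower peak suggests that it contributes. Only a flat curve across tolerated doses, with protection restored by complementation, supports a requirement within that range.

6. Regrow isolated or irregular survivors without either compound and retest them. Stably resistant cells can be mistaken for protected ones.

The evidence for shifts is qualitative and comes mainly from Pseudomonas aeruginosa with ampicillin, so measure the direction and size of any shift in your strain.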